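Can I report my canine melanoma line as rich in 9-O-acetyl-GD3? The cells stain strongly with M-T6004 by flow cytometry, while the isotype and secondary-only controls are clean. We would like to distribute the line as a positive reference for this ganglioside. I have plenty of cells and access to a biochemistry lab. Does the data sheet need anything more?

Yes, you need to find out what carries the signal. The antibody recognizes a glycan, and proteins may bear similar sugars. In human pre-B leukemia lysates, both M-T6004 and D1.1 detect numerous proteins, including sialylated nucleolin near 100 kDa and another band near 75 kDa. Enough O-acetylation survives SDS-PAGE and transfer to be detected, so do not assume a Western would be blank. Your staining could overstate the lipid by an unknown amount.

1. Lyse cells in 1% Triton X-100 at pH 7.4. Probe neighboring blot strips with M-T6004, anti-nucleolin and an esterase-inactive viral hemagglutinin-esterase Fc probe, which binds 9-O-acetyl sialic acid.
2. Bind lysate to Cancer antennarius lectin in buffer with 50 mM calcium chloride, and elute with 200 mM citrate. Blot input, flow-through and eluate. Many reactive proteins may stay unbound, so do not call every band O-acetylated.
3. Digest the eluate with sialidase. If your cells follow the leukemia pattern, the 100 kDa band will vanish and nucleolin will move to about 75 kDa. A reactive doublet remaining there could mean resistant sialic acids or binding independent of sialic acid. The Clostridium perfringens enzyme prefers α2,3 linkages and may be hindered by O-acetylation.
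4. Immunoprecipitate each candidate and blot it with M-T6004. Identify unknown bands by mass spectrometry.
5. Incubate replicate strips with active 9-O-acetylesterase, inactive enzyme or buffer. Loss of probe binding only with active enzyme demonstrates O-acetylation. Test M-T6004 separately, since its need for that modification on proteins is unestablished.

For the data sheet, the deciding test is thin-layer immuno-overlay or mass spectrometry of a lipid extract never exposed to alkali. The band sizes above rest mainly on one human line, so let your own blot show what happens in dog cells.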